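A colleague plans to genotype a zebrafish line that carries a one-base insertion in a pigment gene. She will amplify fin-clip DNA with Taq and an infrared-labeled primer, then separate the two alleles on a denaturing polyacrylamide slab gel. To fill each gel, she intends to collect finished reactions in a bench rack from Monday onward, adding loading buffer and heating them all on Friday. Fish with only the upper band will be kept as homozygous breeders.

The step to change is the wait in the rack. Taq is still active in finished reactions, and it can lengthen products, probably by adding a second untemplated base. In the Y43CS Y-STR kit, fragments about one base too long accumulate even at 4°C and wholly replace susceptible alleles after one to four days at room temperature. Her amplicon might share this behavior, and a gel that resolves her insertion would resolve the artifact too. A wild-type fish could then pass for a carrier or a homozygote. Friday's heating would not restore the original length.

She should add 30 µL formamide to each 10 µL reaction as it leaves the cycler. Immediate freezing at −20°C or EDTA at about 3 mM final would also serve. Before returning to bench storage, she would need to run a known wild-type product fresh, then run untreated and stabilized portions after four days against the same size marker, and see neither move.

For this round, she should add the formamide daily and choose breeders only from those protected reactions.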